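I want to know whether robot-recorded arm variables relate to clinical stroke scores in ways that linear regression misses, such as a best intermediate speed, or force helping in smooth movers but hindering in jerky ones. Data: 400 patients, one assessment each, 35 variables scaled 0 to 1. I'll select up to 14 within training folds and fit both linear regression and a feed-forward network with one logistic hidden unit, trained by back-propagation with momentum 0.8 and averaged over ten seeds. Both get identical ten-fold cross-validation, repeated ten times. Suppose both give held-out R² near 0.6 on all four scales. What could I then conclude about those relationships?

The obvious reading is that the relationships are essentially linear. A neural network had the same data and folds as the regression, selection was kept inside the training folds, and it did no better on any of the four scales.

That reading depends on the network being able to represent the patterns I am looking for. With one logistic hidden unit, it takes a single weighted sum of the inputs, passes it through an S-shaped curve and rescales the result. It can capture floor and ceiling effects, but each variable pushes the prediction in one direction only, whatever the values of the others.

A best intermediate speed requires the prediction to rise and then fall as speed increases. Force helping smooth movers but hindering jerky ones requires the effect of force to change sign. This network can do neither, unless an input already encodes the pattern. Averaging ten seeds is no practical remedy, since the fits will usually settle on nearly the same weighted sum, and momentum only affects how training gets there.

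I could therefore see matching R² values near 0.6 whether these patterns were absent or strong. Both models would leave them in the unexplained 40% of the variance, mixed with scoring noise.

To test them, I should add a spline or quadratic term for speed and a force-by-smoothness product to the regression, then compare held-out errors on the same folds. With 400 patients, a few prespecified terms are affordable. For a broader search, I could use a regularised network with several hidden units, making sure that linear screening does not discard the relevant variables first.

As planned, the tie would show only that an S-shaped transformation of one weighted sum adds no detectable predictive value. Whether there is a best speed, or a reversal in the effect of force, would remain open.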